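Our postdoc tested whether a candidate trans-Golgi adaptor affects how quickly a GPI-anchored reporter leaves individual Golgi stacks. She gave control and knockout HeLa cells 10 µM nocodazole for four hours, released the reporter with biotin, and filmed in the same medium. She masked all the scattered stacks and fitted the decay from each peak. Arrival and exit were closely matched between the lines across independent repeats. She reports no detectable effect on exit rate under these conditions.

Her reading is sound. Matching decay curves can conceal a sorting defect when cargo escapes through microtubule-dependent tubules, as happens after loss of AP-1 or BIG1/2. That escape needs microtubules, and her cells were in nocodazole before release and throughout filming. The bypass was therefore unavailable and cannot explain the agreement. She should go ahead with the usual comparison, reporting the knockout-to-control ratio of time constants with its uncertainty across repeats. Her conclusion about exit rate under these conditions can stand as written.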